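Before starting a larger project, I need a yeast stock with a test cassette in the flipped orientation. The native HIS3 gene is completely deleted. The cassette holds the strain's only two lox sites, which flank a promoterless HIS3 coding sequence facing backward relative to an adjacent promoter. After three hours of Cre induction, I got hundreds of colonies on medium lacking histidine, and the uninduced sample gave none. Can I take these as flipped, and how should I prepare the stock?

Yes, you can take them as flipped. An empty uninduced plate becomes misleading when Cre shuffles a chromosome full of loxPsym sites and the colonies are selected for something like heat or ethanol tolerance. Growth there does not require a rearrangement, and cells that escape recombination can account for most survivors. Such screens need simultaneous selection for a record of Cre activity, followed by genotyping.

On your plates, growth depends on the very event you want. The cells have no native HIS3, and the remaining copy is expressed when inversion puts it behind the promoter. A second reporter or a survey of the rearranged fraction would add nothing useful.

Pick two or three colonies and streak them on histidine-free medium without inducer. If Cre is on a plasmid, let the cells lose it so that the cassette cannot flip back. Run the routine junction PCR that you would use for any new strain, then grow one clone and freeze it in glycerol.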